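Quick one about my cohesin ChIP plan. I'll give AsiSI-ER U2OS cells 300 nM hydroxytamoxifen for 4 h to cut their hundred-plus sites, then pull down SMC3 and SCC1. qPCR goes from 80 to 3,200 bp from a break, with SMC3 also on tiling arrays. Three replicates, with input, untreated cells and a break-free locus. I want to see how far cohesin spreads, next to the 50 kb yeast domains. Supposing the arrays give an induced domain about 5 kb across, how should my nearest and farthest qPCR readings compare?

I'm picturing one AsiSI site after the hydroxytamoxifen goes in. The enzyme enters the nucleus, the site is cut at some point over the next four hours, and it may be repaired and cut again. The enzyme is still active at fixation, so I am sampling a mixture of intact sites and breaks of different ages. That dilutes the enrichment, but it does so for both the arrays and the qPCR.

Could a hundred-plus breaks use up the cohesin or its loader and cramp each domain? A human nucleus holds roughly a hundred thousand or more cohesin complexes, with a substantial mobile fraction. Even a generous few tens at each of two hundred breaks would take only a few percent. The loader is scarcer, but it is reused. Demand would need to be at least roughly tenfold higher to matter, so I don't think exhaustion explains a narrow domain.

I also wonder about the DNA 80 bp from the end, which can be resected or occupied by repair proteins. That could flatten the very centre of the peak. However, only a fraction of copies will be resected, the surviving strand still amplifies, and input corrects for lost template. I would not expect it to erase the enrichment.

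A domain about 5 kb across, centred on the break, extends about 2.5 kb each way. I therefore expect your 80 bp reading to show clear induction over untreated cells, while the 3,200 bp reading lies just outside the domain and should be near a ratio of one, like the break-free locus. Chromatin fragment length could leave a slight shoulder there. SCC1 should follow SMC3, and although the width doesn't fix the peak height, it does indicate a domain roughly a tenth as wide as the 50 kb yeast ones.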